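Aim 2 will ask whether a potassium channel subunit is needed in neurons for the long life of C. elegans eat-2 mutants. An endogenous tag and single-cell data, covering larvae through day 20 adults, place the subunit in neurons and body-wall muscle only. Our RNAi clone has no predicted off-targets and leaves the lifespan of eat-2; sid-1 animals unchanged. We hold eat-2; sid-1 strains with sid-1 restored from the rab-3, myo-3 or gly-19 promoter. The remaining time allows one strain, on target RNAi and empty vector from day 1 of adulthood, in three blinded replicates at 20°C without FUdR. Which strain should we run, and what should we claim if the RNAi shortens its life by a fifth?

The subunit is found in neurons and body-wall muscle, and your aim concerns neurons. The gly-19 strain targets the intestine, where there should be nothing to silence, and myo-3 would answer a question about muscle. Only rab-3 tests the aim directly.

The main worry is silencing outside the intended tissue. Some intestinal expression from the transgene would be harmless to the interpretation, because your expression data exclude that tissue through day 20. Muscle matters more, but without SID-1 it should import very little RNA, even if neurons release some. The unchanged lifespan of eat-2; sid-1 animals also argues against bacterial toxicity or consequential silencing without the transporter.

Dose and timing work against you. These mutants eat slowly, neurons respond unevenly, and existing channels may take days to disappear. Still, a few days is short beside a life of three or four weeks. Incomplete knockdown would chiefly weaken a negative result, and starting in adulthood largely removes developmental explanations.

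Now consider the size of the effect. If eat-2 extends life by about thirty percent, losing a fifth brings it almost back to normal. That looks like abolished longevity, but a treatment that shortened every worm's life by a fifth would give the same curve. Without a normally feeding comparison, you cannot separate those explanations. Noise is less troubling, since eighty deaths per group should readily resolve a gap of five days.

Run the rab-3 strain. As the one precaution, record and censor internal hatching, because altered neuronal excitability could impair egg laying, and you have no FUdR. If the reduction holds across replicates, claim that adult neuronal expression of the subunit is needed for the full lifespan of eat-2 animals, leaving open whether the requirement is specific to dietary restriction. I am confident about the strain, and fairly confident that such a result would reflect action in neurons, though tissue restriction remains an inference.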